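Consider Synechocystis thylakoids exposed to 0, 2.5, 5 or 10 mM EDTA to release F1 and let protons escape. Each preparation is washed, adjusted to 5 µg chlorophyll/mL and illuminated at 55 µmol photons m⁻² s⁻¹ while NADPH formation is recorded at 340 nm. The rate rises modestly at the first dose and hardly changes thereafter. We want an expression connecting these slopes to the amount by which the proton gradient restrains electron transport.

Restore purified phycobilisomes to treated and untreated membranes before taking any ratio. To see why, approximate the dim-light rate at EDTA dose d as

v(d) = k × L(d) × U(d),

where k is constant, L is light captured per chlorophyll, and U is the stimulation from uncoupling, with U(0) = 1. Then

v(d)/v(0) = U(d) × L(d)/L(0).

EDTA raises U by removing F1 but lowers L by removing phycobilisomes, so the product can stay flat. If U is 2 and capture falls to two-thirds, the apparent gain is only a third. Normalizing to chlorophyll cannot help, because phycobilisomes contain none.

The ratio equals U only when L is equalized. Per milliliter, therefore, mix membranes containing 5 µg chlorophyll with phycobilisomes containing about 18 µg phycocyanin and 9 µg allophycocyanin. Incubate in darkness for 20 minutes at room temperature, pellet, and assay, increasing the antenna supply until v saturates.

Thorough stripping should now give a ratio near 2. That value may vary with strain and illumination, so verify it against reconstituted, unstripped membranes given 2 mM ADP and 5 µM FCCP.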